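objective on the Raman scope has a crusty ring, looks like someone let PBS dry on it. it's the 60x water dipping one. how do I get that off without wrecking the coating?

Use distilled water, which dissolves dried PBS and is safe on a dipping objective. Don't wipe it dry first, because the crystals can scratch.

Lower just the tip into a dish of room-temperature distilled water, to its normal dipping depth, and leave it for 10 to 15 minutes. Repeat with fresh water until the crust has gone. Then wipe once, lightly, with wet lens tissue and wick off the last drop from the edge.

If a film remains, it's probably protein or grease, so use the manufacturer's recommended cleaner on lens tissue. Don't scrape, sonicate or use acetone. If the ring survives that and is on the glass, ask the manufacturer about servicing, but a mark on the surrounding cone is usually cosmetic.

A quick distilled water dip after each session will stop it coming back.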